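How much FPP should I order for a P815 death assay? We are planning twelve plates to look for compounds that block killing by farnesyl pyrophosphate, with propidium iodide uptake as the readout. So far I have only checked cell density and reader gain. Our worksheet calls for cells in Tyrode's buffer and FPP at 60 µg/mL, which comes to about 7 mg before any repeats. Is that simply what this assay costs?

The signal in this assay appears when FPP reaches cells and extracellular calcium allows it to kill them. Tyrode's buffer supplies that calcium, but FPP can also precipitate in it, so part of your 7 mg would probably be wasted.

You can likely order less if you add calcium last. Wash twice with calcium-free PBS, then dispense 100,000 cells in 80 µL of 0.9% NaCl containing the dye. After 20–30 minutes with your compounds, take a baseline and add 20 µL of 5× FPP in saline. Leave every well calcium-free for 10 minutes, then bring CaCl₂ to 2 mM, mix, and read for an hour.

Expect the threshold to lie near 10 µg/mL, roughly a third to a sixth of what Tyrode's requires. Titrate finely before ordering, since a dependable screening dose will probably be 12–30 µg/mL. Confirm that neither reagent kills alone and that hits do not merely bind calcium.

Saline also lacks Tyrode's magnesium, potassium, glucose and buffering. To learn how much the timing itself contributes, reverse the additions in a few saline wells.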